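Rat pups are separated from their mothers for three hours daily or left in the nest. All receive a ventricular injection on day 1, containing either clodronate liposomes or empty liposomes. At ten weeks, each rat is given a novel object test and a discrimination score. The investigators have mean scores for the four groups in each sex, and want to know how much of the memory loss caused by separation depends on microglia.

An empty liposome is still something a microglial cell engulfs, and delivering it takes anesthesia and a needle. Either could change how a pup responds to separation.

Within one sex, define D as the separated mean minus the normally reared mean. Let S be the effect of separation alone, P its interaction with the procedure, and L its further interaction with liposomes. Effects common to both rearing groups cancel, leaving these relations:

D(uninjected) = S

D(saline) = S + P

D(empty) = S + P + L

If all three terms need microglia, complete depletion makes D(clodronate) zero. The usual contrast, D(empty) − D(clodronate), then equals S + P + L. It can be large even when S is zero.

Separating the terms therefore requires saline and uninjected rats under both rearing conditions. Estimate S from D(uninjected), P from D(saline) − D(uninjected), and L from D(empty) − D(saline), each with a confidence interval. A negative S, with P and L tightly near zero and a smaller deficit after clodronate, supports microglial involvement in separation alone.

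Whether P and L matter for behavior is not established, so they must be measured.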